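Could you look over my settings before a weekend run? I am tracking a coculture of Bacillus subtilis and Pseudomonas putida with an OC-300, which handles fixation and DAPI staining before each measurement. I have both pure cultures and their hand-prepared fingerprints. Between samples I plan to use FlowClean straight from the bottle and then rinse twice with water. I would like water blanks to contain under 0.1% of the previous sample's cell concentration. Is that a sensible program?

Change both the strength and the target. Use one part FlowClean to 99 parts ultrapure water, and plan for about 1–4% carryover. Straight cleaner offers little over water for removing cells. At full strength or even 10%, it can also warp your fingerprints, probably because leftover enzyme and detergent reach the next incubation.

After each reading, flush the dilution through everything the sample touches, right up to the cytometer, then give that path two ultrapure water rinses.

The basis for 1% is limited, so check it before the weekend. Let counts settle for three to four hours. For each species, alternate working-density culture and water about ten times, staining both. Divide each blank's cell concentration by the preceding culture's and multiply by 100. Then compare DAPI versus forward scatter with your manual fingerprints and a water-washed run. Accept the weakest wash that gets carryover near its lowest without shifting patterns beyond replicate variation.

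During the run, treat a population at a few percent of its previous concentration as possible carryover.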